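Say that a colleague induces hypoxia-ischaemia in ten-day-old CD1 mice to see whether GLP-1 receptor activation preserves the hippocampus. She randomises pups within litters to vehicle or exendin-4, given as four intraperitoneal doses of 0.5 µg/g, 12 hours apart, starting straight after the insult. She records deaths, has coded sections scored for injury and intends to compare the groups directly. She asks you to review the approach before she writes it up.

The only drug these pups receive is exendin-4, and that settles how to judge the figure of 0.5 µg/g. The same amount would be a concern with semaglutide. In injured CD1 pups of this age, one semaglutide injection produces hypoglycaemia within half an hour that is still present the next day, and 0.5 µg/g does not improve injury scores. Someone who borrowed the exendin-4 dose for semaglutide could therefore overlook a protective drug.

Your colleague has made no such substitution. Four intraperitoneal injections at this dose and interval are the usual exendin-4 regimen, which protects the brain in this model and is not known to cause hypoglycaemia. She has no reason to reduce the dose, feed glucose or add blood sampling.

The rest of her approach suits the question. Randomising within litters spreads differences in maternal care across both groups, coding the sections keeps expectations out of the scores, and her death records account for any missing animals. She should compare the groups as intended and write up the result.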